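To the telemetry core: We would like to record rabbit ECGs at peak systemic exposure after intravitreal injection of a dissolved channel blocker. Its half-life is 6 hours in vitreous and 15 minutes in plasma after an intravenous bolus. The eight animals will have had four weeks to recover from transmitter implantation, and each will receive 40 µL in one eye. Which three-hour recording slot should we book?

Surgical effects on the ECG are the usual concern, but four weeks is ample recovery. We are less sure of the slot, because you would be inferring when something arrives from how quickly it disappears elsewhere. Any holding stage along the route is invisible to that calculation, and will postpone and flatten the peak.

If your blocker passes directly from vitreous to blood, it should peak a little after 1 hour, and the first three hours would serve. But even rapidly cleared small molecules can peak 10–24 hours after intravitreal injection, probably because they cross an intermediate compartment that empties almost as slowly as the vitreous. An early recording would then catch only the start of the rise, and you could report a normal ECG at "peak exposure" without having recorded there. The delay isn't seen in every lab or with every drug, so simply moving to an evening slot would also be a gamble.

Please check the timing before booking. Simulate direct transfer alongside a transit model, using transit half-lives of 2, 6 and 18 hours. Then run a plasma pilot with draws at 0.5, 1, 2, 4, 6, 9, 12, 18, 24 and 36 hours. Hold the vitreal and systemic rates at their measured values, fit the transit rate, and book around the peak that the samples support. If a pilot isn't possible, book continuous recording for 36 hours and take those samples alongside it.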